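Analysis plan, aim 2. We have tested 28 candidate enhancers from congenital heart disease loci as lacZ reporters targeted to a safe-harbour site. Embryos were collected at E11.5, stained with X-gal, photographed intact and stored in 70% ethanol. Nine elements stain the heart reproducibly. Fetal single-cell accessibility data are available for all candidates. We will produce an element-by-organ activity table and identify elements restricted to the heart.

Liver negatives will remain provisional until sectioned, however clear the photographs look. Liver staining can escape notice, probably because the organ is naturally coloured and sits directly beneath the heart. We will section the nine heart-positive elements and any others accessible in liver, using at least two independent embryos each. Embedding will use graded ethanol and paraffin without xylene, which can dissolve the stain. We will examine 5 µm sections spanning both organs without counterstain, identifying tissue with haematoxylin and eosin. Unsectioned liver negatives will be entered as "not detected in whole mount".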